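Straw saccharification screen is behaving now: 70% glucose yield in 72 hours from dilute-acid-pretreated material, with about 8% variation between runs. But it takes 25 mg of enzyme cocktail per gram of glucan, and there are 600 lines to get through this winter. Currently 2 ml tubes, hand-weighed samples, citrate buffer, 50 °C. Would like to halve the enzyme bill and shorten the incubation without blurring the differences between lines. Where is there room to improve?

Your best saving is probably an additive that stops enzyme sticking to lignin.

1. Add PEG 4000 or Tween 20 at about 2.5% of straw dry weight and try 12.5 mg enzyme per gram of glucan. This can mask lignin-related differences, so check the rankings.
2. Read at 24 hours. Partial conversion often separates lines better than a plateau does.
3. Halve the reaction size, milling finely to limit sampling error. This halves enzyme use by itself.
4. Supplement with beta-glucosidase if cellobiose accumulates.

First test a dozen contrasting lines at full and half dose, with and without additive, at 24 and 48 hours. Choose the cheapest condition that preserves your current ranking and spread, then include reference straw in every run to correct for drift.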